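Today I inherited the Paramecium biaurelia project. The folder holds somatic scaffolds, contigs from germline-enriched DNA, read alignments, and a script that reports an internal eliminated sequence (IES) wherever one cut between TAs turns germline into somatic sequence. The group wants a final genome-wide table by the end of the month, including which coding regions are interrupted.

What does this script throw away? It equates one gap with one element. If two IESs flank just three retained bases, the aligner will probably merge them. Cutting at the outer boundaries then leaves a product five bases short, lacking the spacer and one TA. Neither IES reaches my table, and an interrupted exon could look intact.

My priority is therefore to save the rejects. I will also find positions where read alignments pile up their ends without a call, and recover the germline sequence there. For every candidate, I will look for two neighbouring somatic TAs and search the germline segment for that pair with an identical spacer. I will start at one base and stop where the aligner reliably separates elements unaided.

A split earns two rows if both pieces are TA-bounded, measure at least about 26 bp counting one TA, add up to the net insertion, and leave precisely the somatic sequence. Competing splits get flagged.

I have no benchmark for this, so I want reads covering the spacer and outer junctions, plus a few sequenced PCR products from fresh DNA.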